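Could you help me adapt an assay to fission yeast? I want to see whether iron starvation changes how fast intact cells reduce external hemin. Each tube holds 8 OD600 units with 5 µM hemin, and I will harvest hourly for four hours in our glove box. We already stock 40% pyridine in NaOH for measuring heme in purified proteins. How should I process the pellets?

Heme can go on being reduced while you extract it from cells. In 40% pyridine, the ferrous signal creeps upward, probably because the cells lyse and spill reductants. Starved and fed cultures might spill different amounts, mimicking a response to iron.

Let your cells meet only 10% pyridine in 0.2 M NaOH. Give each drained pellet 600 µL for 1–2 minutes and centrifuge straight away at top speed. Move 500 µL of the liquid to a clean tube before adding 125 µL phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH. The mixture is now 20% pyridine. Keep everything oxygen-free and leave out ferricyanide.

Seal 900 µL in a cuvette and confirm that four scans over 15 minutes agree. Then add 10 µL of 0.5 M dithionite in 0.5 M NaOH. Divide the corrected A557 before this addition by the value afterward, and compare how fast that fraction rises across your harvests.

The concentration has had little testing across species. Run spare pellets at 10%, 20% and 40%, and adopt the weakest that recovers enough heme without drift.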